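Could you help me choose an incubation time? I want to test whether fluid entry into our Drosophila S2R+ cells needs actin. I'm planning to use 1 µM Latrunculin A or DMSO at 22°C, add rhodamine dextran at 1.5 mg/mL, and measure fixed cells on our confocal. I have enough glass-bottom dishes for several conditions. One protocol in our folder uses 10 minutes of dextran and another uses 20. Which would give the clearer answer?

Most people would pick 20 minutes for the brighter images, but either choice alone could mislead you. These cells expel fluid quickly, and latrunculin inhibits that exit as well as entry. Retained dextran can therefore conceal an entry defect of more than half.

Keep 10 minutes as your longer pulse, and add a 1-minute pulse. Hold total drug exposure at 30 minutes by pretreating for 20 and 29 minutes respectively, with matching DMSO dishes. Subtract the signal from dishes given dextran on ice, then divide treated by control at each time.

If an early deficit fades, load fresh cells for 2 hours, chase without dextran in drug or DMSO for increasing times, fix, and measure what remains. Slower exit may not account for all the catch-up, since your longer pulse also begins after less pretreatment.

Even 1 minute isn't proven free of efflux, but it is your better measure of entry. Base your conclusion about actin on that ratio, and report the 10-minute value as net accumulation.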